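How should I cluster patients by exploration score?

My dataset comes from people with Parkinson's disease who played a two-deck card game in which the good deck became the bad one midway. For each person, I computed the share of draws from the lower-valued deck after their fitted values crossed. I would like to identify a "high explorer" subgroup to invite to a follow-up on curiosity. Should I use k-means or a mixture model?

Either could recruit your most habitual patients. After the crossover, drawing from the lower-valued deck generally means sticking with the original favourite, and that tendency can trail the values by dozens of draws.

Change the input first. For everyone, compute three lower-value rates: during stable play before reversal, towards the old deck afterwards, and towards the new deck afterwards. Expect the last to be noisy. The first measures exploration more cleanly, since habit then agrees with value. People high only on the second may be habitual or slow to relearn, so avoid labelling them explorers.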